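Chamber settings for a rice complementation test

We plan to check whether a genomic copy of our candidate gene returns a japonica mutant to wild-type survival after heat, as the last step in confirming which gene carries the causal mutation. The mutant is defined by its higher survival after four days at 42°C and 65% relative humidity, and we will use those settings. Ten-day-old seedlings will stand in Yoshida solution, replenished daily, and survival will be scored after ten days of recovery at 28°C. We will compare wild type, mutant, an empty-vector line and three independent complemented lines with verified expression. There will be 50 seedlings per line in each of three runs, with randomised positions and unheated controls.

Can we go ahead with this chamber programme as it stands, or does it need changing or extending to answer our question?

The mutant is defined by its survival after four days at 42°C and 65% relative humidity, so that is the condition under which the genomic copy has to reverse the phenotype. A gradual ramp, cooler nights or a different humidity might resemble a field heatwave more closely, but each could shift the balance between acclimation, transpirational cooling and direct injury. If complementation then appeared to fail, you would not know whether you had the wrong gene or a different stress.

Could the survival difference partly reflect water loss? Air at 42°C and 65% humidity is strongly drying, and shoots can dehydrate even with their roots in solution if transpiration outpaces uptake. The mutant might therefore survive by retaining water better. That would matter if you wanted to claim that the gene protects cells directly against heat, and a comparison in saturated air would then be useful. Your question, however, is only which gene carries the mutation. Restoring the right gene should reverse the advantage whichever way it arises.

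Rescue here means lower survival, so a sickly transgenic line could look complemented, but your empty-vector line, three independent insertions and unheated controls cover that. Randomised positions and three runs deal with uneven conditions in the chamber.

Go ahead with the programme as it stands. If the complemented lines fall to about wild-type survival while the empty-vector line stays with the mutant, you will have strong confirmation of the causal gene.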